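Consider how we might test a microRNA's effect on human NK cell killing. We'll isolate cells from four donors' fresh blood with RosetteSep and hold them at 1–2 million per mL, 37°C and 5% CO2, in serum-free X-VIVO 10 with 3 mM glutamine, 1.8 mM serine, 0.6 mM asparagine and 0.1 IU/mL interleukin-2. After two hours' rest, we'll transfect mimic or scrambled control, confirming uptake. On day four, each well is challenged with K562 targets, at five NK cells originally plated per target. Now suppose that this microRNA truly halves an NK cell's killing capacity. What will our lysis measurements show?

Lysis on day four depends both on killing per NK cell and on how many functional cells remain. Because the 5:1 ratio counts cells originally plated, any loss during culture lowers the real ratio.

Primary NK cells need IL-2 or IL-15 to sustain survival and cytotoxicity over several days. IL-2 at 0.1 IU/mL is roughly 6 pg/mL, or 0.4 pM. Most blood NK cells, the cytotoxic CD56-dim subset, use the intermediate-affinity receptor, which is half occupied near 1 nM, over a thousand times higher. Even the high-affinity receptor on the CD56-bright minority, with a dissociation constant near 10 pM, would be only a few percent occupied. The culture is therefore effectively without cytokine support. RosetteSep removes the accessory cells that might supply it, and the added amino acids cannot replace a survival signal. Serum-free conditions and transfection add further stress.

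Over four days, many cells should undergo apoptosis, and the survivors should lose much of their killing activity. As a rough illustration, 25% survival with a quarter of the original activity turns 5:1 into the equivalent of about 0.3:1. Control lysis might then be a few percent, and halving it would give a difference comparable to the variation in spontaneous K562 death. Confirmed uptake would not reveal this problem.

The likeliest result is lysis near background in both mimic and scrambled wells, with little or no resolvable difference despite the true twofold effect. The remedy is to culture with about 100 IU/mL IL-2, or a few ng/mL IL-15, then count viable NK cells on day four and set the ratios from those counts. A short titration of effector-to-target ratios should confirm substantial but unsaturated control killing. Under those conditions, mimic-treated cells should need about twice as many effectors to reach the same lysis.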